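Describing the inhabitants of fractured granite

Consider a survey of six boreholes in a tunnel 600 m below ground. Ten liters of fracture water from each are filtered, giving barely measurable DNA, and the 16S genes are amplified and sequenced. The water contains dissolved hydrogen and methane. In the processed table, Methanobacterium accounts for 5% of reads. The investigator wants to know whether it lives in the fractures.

A library made from scarce DNA records what entered during handling as well as what lived in the sample, and those additions can include methanogens. Published contaminant lists largely overlook archaea because they derive from bacterial surveys. Passing such a list therefore does not establish residence, however suitable the water chemistry.

The deciding evidence comes from controls that can detect archaea. Sequence field blanks, drilling water, extraction blanks, and no-template reactions with every primer set used on the samples, whether or not a band appears. Before removing any taxa, compare the counts and prevalence of each exact Methanobacterium variant across samples and controls. Where they overlap, check whether a sample rich in the variant could have leaked into the blank through aerosols or barcode errors. Cross-check with SourceTracker and an independent extraction.

Variants that recur in fracture water and are missing from the controls are probable residents. Those similarly represented in controls are possible contaminants. How often methanogens contaminate extractions is not established, so each survey must consult its own blanks, even at 5% of reads.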